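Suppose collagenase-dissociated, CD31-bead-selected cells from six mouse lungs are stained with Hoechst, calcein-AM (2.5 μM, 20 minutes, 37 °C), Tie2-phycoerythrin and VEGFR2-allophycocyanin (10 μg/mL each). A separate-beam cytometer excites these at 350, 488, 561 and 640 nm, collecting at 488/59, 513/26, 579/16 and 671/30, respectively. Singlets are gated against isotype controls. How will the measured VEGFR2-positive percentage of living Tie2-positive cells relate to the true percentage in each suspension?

My first thought is that 2.5 μM calcein-AM will make living cells very bright, and calcein's emission tail reaches 579 nm. With shared 488 nm excitation, that could swamp phycoerythrin. Here, though, phycoerythrin is read at a separate 561 nm beam, which barely excites calcein, and allophycocyanin at 640 nm, which barely excites either. The Hoechst filter overlaps calcein emission and includes 488 nm, but it views the ultraviolet spot, and some extra background there would hardly change which cells count as nucleated. Isotype tubes containing the same dyes would also carry any residual dye background into the thresholds.

Next I wonder what the beads do besides selecting. They occupy CD31, which should not block either receptor. Large beads can autofluoresce, and an anti-rat coating, if used, could capture rat staining antibodies. That would have to lift bead-bearing cells across a gate, or push the gate above real positives. It would show as conspicuously bright isotype controls, and nothing given points to that bead chemistry. Ordinary nonspecific binding at 10 μg/mL should be modest, with most Fc-bearing leukocytes removed by selection.

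Then there is the digestion and warm handling. Proteases in collagenase can trim surface receptors, and selection can favour some endothelial cells, but both act before the final suspension exists. They affect how well it represents the lung, whereas the comparison here is with the suspension itself. Twenty minutes at 37 °C permits VEGFR2 trafficking, but without added VEGF I would not expect it to empty the surface of positive cells, and such brief dye exposure should kill very few.

I therefore expect the measured percentage to lie close to the true percentage of living Tie2-positive cells bearing surface VEGFR2 in each suspension. A few very dim cells may fall below the isotype threshold, but spillover should produce no material bias.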